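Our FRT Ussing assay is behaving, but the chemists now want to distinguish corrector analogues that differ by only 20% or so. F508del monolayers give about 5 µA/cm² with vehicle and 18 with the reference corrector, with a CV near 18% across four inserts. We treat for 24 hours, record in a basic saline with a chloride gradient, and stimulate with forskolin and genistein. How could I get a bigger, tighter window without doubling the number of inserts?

I'd first check your saline for phosphate and try a better potentiator, then tackle scatter. At an 18% CV, detecting a 20% difference with 80% power takes roughly 13 to 16 inserts per compound. At 8%, four or five will do.

1. Replace the basic saline with gassed bicarbonate Ringer's containing 10 mM glucose, 1.24 mM K2HPO4 and 2.4 mM KH2PO4 on both sides, reducing KCl to match. Add calcium last and check for pH 7.4 at 37°C. Corrector-rescued F508del current can be severalfold smaller without phosphate, though the gain with your analogues needs checking. Make the gradient with sodium gluconate, since the effect needs apical sodium. Compare serum-free, bicarbonate-buffered Coon's F-12 alongside, and choose on window relative to scatter.
2. Compare genistein with 1 µM acute ivacaftor after 10 µM forskolin. Genistein inhibits at higher concentrations, making its response less forgiving.
3. Extend treatment to 48 hours, dosing freshly each day with matched DMSO and serum.
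4. Standardize seeding and culture age, randomize plate positions and chambers, and set a resistance cutoff beforehand. Measure CFTRinh-172-sensitive current and normalize to the same day's reference.
5. If the window stays small, add a fixed complementary corrector throughout, such as elexacaftor for tezacaftor-like analogues. Confirm winners alone, because rankings can shift.

Pilot these with vehicle and reference only. Remember that 20% of your corrected window is just 2.6 µA/cm², less than your current standard deviation of 3.2.

If the chemists mean potency, test near the EC50, since saturating doses hide differences. Should the CV stay above 10%, screen with three inserts and spend the savings repeating close contenders on separate days.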